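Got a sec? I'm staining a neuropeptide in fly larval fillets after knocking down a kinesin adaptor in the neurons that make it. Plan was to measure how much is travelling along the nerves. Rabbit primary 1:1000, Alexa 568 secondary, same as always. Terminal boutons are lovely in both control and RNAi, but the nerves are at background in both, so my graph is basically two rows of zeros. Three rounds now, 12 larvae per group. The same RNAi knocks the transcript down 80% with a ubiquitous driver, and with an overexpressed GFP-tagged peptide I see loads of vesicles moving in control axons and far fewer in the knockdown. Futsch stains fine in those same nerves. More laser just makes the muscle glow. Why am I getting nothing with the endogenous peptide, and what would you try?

Most likely there's too little peptide in transit for a fluorophore-conjugated secondary to detect. Boutons stockpile vesicles even when transport is impaired, whereas axons carry scattered single ones, which overexpression makes much brighter. Good Futsch staining argues against a general penetration problem.

I'd try these in order:

- Amplify with biotinylated anti-rabbit (1:250, overnight at 4°C), premixed avidin-biotin-peroxidase (each reagent 1:100, azide-free, 25 minutes), then fluorescent tyramide (1:50, 20 minutes), washing between steps. It may not suit your peptide, so pilot on controls, adjusting primary dilution and development until nerves exceed background without plateauing. Develop both groups identically, checking background with no-primary and peptide-deficient larvae. Tyramide is nonlinear and blurs puncta, so report relative intensity rather than fold changes or vesicle counts.
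- If background is troublesome, try primary at 1:250 for two nights at 4°C and an Alexa 647 secondary, imaging nerves clear of muscle.
- Ligate the nerves in live fillets with a fine nylon thread, leave them in HL3 for one to two hours, then fix. Peptide accumulating on the cell body side would show that abundance was limiting. Comparing that buildup at a fixed time also measures transport better than a snapshot does.
- Check the epitope if ligated nerves stay blank. An antibody against the mature, amidated peptide can miss precursor still being processed in transit, so try one against the precursor.

Your fallback is measuring unamplified cell body and bouton intensity at unsaturated settings, since impaired export should shift peptide towards the soma. Your existing slides may do if the ventral nerve cords are attached, and lovely boutons can hide a twofold difference. Together with the live GFP data, that could make a good case. Report the current nerve values as below detection, since they can't tell you whether transport changed.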